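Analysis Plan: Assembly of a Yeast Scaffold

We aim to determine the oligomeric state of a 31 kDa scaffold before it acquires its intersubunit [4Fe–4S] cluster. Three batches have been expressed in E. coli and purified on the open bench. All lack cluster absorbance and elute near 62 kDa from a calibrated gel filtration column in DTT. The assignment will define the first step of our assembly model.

The apo state will remain unassigned for now, because a colorless metal could bridge the cluster cysteines despite DTT. We will incubate protein overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, and size it alongside untreated protein at matched concentrations. We will assign an apo monomer only if stripping dissociates the dimer, a folded cysteine-to-alanine mutant is monomeric with and without chelator, and anaerobic cluster addition after chelator removal restores a colored dimer in wild type alone. Persistence after mutation and verified metal removal will favor a genuine protein interface.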